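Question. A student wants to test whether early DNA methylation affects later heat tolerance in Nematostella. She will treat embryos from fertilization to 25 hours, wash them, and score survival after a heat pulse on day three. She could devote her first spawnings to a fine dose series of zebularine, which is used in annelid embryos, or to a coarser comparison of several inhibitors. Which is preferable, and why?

Model answer. The first option commits her to one compound on the strength of its use in another animal. Drug responses can differ so much between species that the newcomer has no dose that is both effective and harmless. If zebularine merely sickens her embryos, poor survival after heating could be misread as evidence that methylation protects them.

She should compare inhibitors, because cytidine analogs travel badly between invertebrates. In Nematostella, decitabine, 5-azacytidine and even 10 µM zebularine are highly toxic and only modestly demethylating. The non-nucleoside GSK-3484862 at 5 µM lowers methylation about sixfold without visible defects.

Her pilot should put that treatment beside zebularine and matched solvent, with development scored and methylation sequenced in three or more crosses. She should adopt the lowest dose that reliably demethylates well-formed embryos, and base her replication on the measured loss.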